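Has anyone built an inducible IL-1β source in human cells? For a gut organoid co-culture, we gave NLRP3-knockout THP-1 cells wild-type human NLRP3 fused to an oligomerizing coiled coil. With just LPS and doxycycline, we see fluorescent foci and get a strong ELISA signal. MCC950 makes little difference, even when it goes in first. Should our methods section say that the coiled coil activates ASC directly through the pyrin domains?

What stands out is that your protein forms foci and signals with no trigger. In mouse macrophages, fusions with that combination can ignore MCC950 and still require the NACHT domain. The drug keeps NACHT shut, and enforced assembly is thought to ease it open, even when the sequence is normal and the drug arrives first. Your result therefore does not yet justify that sentence.

This account rests on indirect pharmacology with a small set of mouse constructs. You cannot assume it holds for human NLRP3, so check it in your cells.

Start by confirming the phenotype. Image primed, induced cells and compare IL-1β with and without nigericin. A construct that needs the trigger would be expected to respond to MCC950.

The most informative step is a comparison across mechanisms, using these mouse-derived starting ranges.

| Compound | Action | Range |
|---|---|---|
| MCC950 | Holds NACHT closed | 0.1–10 µM |
| Oridonin | Covalent | 0.5–2.5 µM |
| RRx-001 | Covalent | 0.1–0.5 µM |
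| CY-09 | Reportedly targets the ATP site | 1.5–6 µM |
| G5 | Inhibits deubiquitinases | 0.3–1.25 µM |

Pretreat for 30 minutes, add LPS and doxycycline, and take supernatants after roughly 11 hours. Plot 100 × treated/vehicle separately for each line.

Next, prove that your MCC950 inhibits untagged NLRP3 after nigericin. Also include mouse R258W, a sensitive mutant that shares your trigger-free schedule. Run the whole panel against a trimerized pyrin domain, which engages ASC without NACHT, and retain only doses that leave it alone. Otherwise you may be measuring toxicity, reduced priming or downstream inhibition. Finally, mutate Walker A in the fusion to remove ATP binding.

If the other inhibitors work and the mutant is inactive, describe your construct as NACHT-dependent and MCC950-resistant. Your proposed explanation becomes plausible if it withstands the entire panel and works without ATP binding.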